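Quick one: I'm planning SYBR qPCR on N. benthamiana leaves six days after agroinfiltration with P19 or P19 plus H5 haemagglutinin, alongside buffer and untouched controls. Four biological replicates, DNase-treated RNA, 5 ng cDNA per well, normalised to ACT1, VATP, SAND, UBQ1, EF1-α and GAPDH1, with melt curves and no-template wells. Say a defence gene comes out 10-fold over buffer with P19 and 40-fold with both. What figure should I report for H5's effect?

The thing I notice is that you're using housekeeping genes in leaves that have spent six days responding to Agrobacterium and making foreign protein, which can shift their expression. But the comparison that isolates H5 is P19 plus H5 against P19 alone. Both groups get the bacteria, the infiltration and P19, so any reference shift from those causes cancels, as does the buffer baseline.

That leaves shifts caused by H5 itself. To create a fourfold difference from nothing, it would have to lower the geometric mean of all six references fourfold. They cover quite different functions, including the cytoskeleton, trafficking, translation and metabolism, so a shared fall that large is unlikely. If one dropped twofold, your estimate would move by only about 12%, and even a fourfold drop in one would move it by about 26%. Neither would alter the conclusion.

So report a fourfold increase with H5 relative to P19 alone, which is 40 divided by 10, or a log2 fold change of 2. Normalise each sample to the geometric mean of the six references, then compare the two groups directly on the log scale, using your four biological replicates to get the 95% confidence interval. You can show the 10-fold and 40-fold values over buffer for context, with wording such as "Co-expression of H5 increased transcript abundance fourfold over P19 alone at six days after infiltration."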